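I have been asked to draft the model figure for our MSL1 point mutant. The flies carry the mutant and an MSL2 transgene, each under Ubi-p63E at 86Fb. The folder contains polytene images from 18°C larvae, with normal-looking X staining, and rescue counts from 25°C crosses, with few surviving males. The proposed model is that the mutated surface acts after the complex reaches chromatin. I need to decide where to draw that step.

These images came from cool vials and the counts from warm ones, so I may be looking at two protein doses. My GAL4 instinct says cold means less, but Ubi-driven MSL1 and MSL2 at this site can accumulate more at 18°C. A surplus could conceal a binding defect in the very larvae we photographed.

Above all, I need localization and survival at one temperature. I will stain mutant and control males raised at 25°C, with copy number matched.

I will also blot male larval glands from both temperatures for both proteins, beside wild-type glands and a twofold dilution series. Dividing the loading-normalized signal at 18°C by that at 25°C gives R. I will accept an increase if the confidence interval for log R over independent rearings sits above zero. I cannot borrow a correction factor, because the evidence is limited to one female genotype and gives no firm size.

If X staining weakens at 25°C, targeting belongs back in the model. If it holds, a later step becomes a reasonable proposal.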